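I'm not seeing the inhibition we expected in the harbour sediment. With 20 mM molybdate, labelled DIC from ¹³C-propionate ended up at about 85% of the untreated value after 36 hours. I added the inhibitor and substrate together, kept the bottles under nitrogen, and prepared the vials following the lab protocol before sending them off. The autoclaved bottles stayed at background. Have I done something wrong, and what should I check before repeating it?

Probably not. My best bet is that the untreated bottles ran out of propionate early, letting the inhibited ones catch up by 36 hours. Check how much of the added label became DIC, and measure leftover propionate if you have spare samples. High conversion or no remaining propionate means your endpoint could be hiding strong inhibition.

Adding both together may also have allowed some oxidation before the molybdate reached the cells, and sulfide-rich sediment can tie up part of the dose. Alternatively, the result is real, because propionate oxidisers partnered with methanogens don't need sulfate. That is likeliest in deeper, sulfate-poor mud.

Check what the protocol uses to kill the samples, too, as even mercuric chloride can fail in slurry samples. If surviving cells respired leftover propionate in transit, both treatments could have converged there, and autoclaved controls wouldn't reveal it.

Next time, mix in the molybdate several hours ahead or overnight, roughly matching the sulfate concentration (28 mM in full seawater). Sample at 0, 2, 4, 8, 12 and 36 hours and compare initial slopes. Filter at 0.2 µm straight into preservative, and ship a live, labelled time zero with the rest, which should read background. Also freeze an unpoisoned aliquot at each time point and measure its labelled propionate. Reject vials whose excess ¹³C exceeds, beyond measurement error, the propionate lost times its number of labelled carbons.

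Save samples for sulfate and methane. Continued sulfate loss means the block is incomplete, so raise the dose. If sulfate holds steady while labelled DIC rises, try molybdate plus 20 mM bromoethanesulfonate to test the methanogenic route.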